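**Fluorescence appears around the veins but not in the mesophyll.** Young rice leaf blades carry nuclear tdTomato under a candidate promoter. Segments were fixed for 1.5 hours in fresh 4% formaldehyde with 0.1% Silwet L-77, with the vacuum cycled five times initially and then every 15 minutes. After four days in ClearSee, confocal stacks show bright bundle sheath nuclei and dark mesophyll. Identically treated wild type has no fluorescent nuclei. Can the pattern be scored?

The reporter is tdTomato, and 1.5 hours of fixation under cycled vacuum is sufficient to carry that protein through ClearSee in rice blades. Score the stacks you have.

Dark cells become suspect when the preparation does not suit the protein. With mClover3, this same schedule could leave expressing cells invisible, because that reporter needs a scraped leaf surface and three hours of fixation. With mNeonGreen, even scraping or overnight fixation would be inadequate. Your protein received the treatment it needs, so there is no reason to scrape new leaves or fix for longer.

1. Set the detection threshold from wild type imaged at the same settings and depth.
2. Assign cells to bundle sheath or mesophyll by their position and shape.
3. Count the labelled nuclei in each tissue, taking care to count a nucleus only once across adjacent optical sections.
4. Summarise the counts for each plant.

Report that expression was detected in the bundle sheath and was undetectable in the mesophyll at this leaf stage.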